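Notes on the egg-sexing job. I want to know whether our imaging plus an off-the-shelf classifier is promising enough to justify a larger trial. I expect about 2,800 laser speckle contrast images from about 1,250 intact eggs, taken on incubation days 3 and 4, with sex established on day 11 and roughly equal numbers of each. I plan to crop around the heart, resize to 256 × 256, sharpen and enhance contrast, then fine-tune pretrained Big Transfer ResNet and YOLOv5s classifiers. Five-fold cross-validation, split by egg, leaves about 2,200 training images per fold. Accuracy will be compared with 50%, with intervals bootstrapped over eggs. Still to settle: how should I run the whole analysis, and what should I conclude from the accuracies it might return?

My first question is whether a poor score could just reflect my choice of networks or split. Another analysis might find something these miss, especially in fine or peripheral vessels lost through cropping and resizing. But I am asking whether this imaging works with off-the-shelf tools. Two different pretrained models with about 2,200 training images make a fair test of that. A subtle signal could escape both, but one strong enough for practical sexing probably would not. The split matters little, since every egg gets tested once.

The opposite risk is flattering myself by picking the best epoch, model or day after seeing the scores. That could add a few points, enough to turn chance into apparent significance, though not into useful performance.

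So I would fix preprocessing and the primary comparison beforehand, stratify folds by sex and incubation batch, and keep each egg's images and augmentations together. Tuning and early stopping would use an inner split of the training eggs. I would average held-out probabilities into one prediction per egg, then report accuracy, balanced accuracy and AUC for both models, with individual days as secondary results. Training the same pipeline to distinguish day 3 from day 4 would cheaply confirm that it can learn. With 1,250 eggs, I expect 95% intervals of roughly ±3 percentage points.

If both models return about 50–53%, I will conclude that this pipeline shows no useful signal and does not justify a larger trial, without claiming that the embryos have no sex differences. Around 55–60% would suggest a weak signal, worth at most a small confirmation on fresh eggs. Around 70% or more, consistent across folds and batches, would justify a larger trial with independent batches, although hatchery use would need well above 90%. The plan can go ahead on that basis.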